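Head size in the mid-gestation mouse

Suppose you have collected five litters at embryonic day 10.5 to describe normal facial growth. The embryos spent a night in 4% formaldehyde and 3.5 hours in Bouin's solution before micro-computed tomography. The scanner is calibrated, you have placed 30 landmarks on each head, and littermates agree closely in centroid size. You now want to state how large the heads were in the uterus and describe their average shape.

Most people would first add 10–20% for shrinkage. That falls short, because Bouin's can remove just over a quarter of an embryonic head's linear size, probably through dehydration. Neither scanner calibration nor close agreement reveals a loss that every specimen shares.

Without a calibration of your own, use this formula:

Fresh centroid size ≈ measured centroid size ÷ 0.735.

A measured 3.0 mm thus becomes about 4.1 mm. Report both values and the factor. Adding back the percentage lost undercorrects, since that percentage refers to the larger, fresh head. Take no cube root, because centroid size, the square root of the summed squared distances of landmarks from their centroid, is already linear.

The factor rests on limited two-dimensional evidence and assumes similar shrinkage along every axis. It is only a starting point for other stages or schedules and should not be assumed for ossified skulls. Results differ among laboratories, so check it when you have fresh embryos:

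1. Divide each litter among the candidate fixatives, and count tail somites.
2. Photograph every embryo submerged in the same position when fresh, after fixation, and after scanning.
3. Place identical landmarks, and divide each step's mean centroid size by the fresh mean. This gives your own divisor.
4. Superimpose the landmarks, regress out somite stage, and calculate each embryo's Procrustes distance from its fresh configuration to measure shape change.
5. Reposition and remeasure about ten embryos on separate days to confirm that processing effects exceed measurement error. An altered resting position can mimic distortion.

Rescaling cannot repair the distortion that Bouin's causes, so label your average shape as that of fixed heads. Formaldehyde–glutaraldehyde mixtures lose only about 2–8% in size, yet heads fixed with 1% glutaraldehyde can deform when scanned in air. For new collections, start with 4% formaldehyde plus 5% glutaraldehyde overnight, followed by an hour in iodinated contrast agent. Never pool uncorrected sizes across fixatives.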